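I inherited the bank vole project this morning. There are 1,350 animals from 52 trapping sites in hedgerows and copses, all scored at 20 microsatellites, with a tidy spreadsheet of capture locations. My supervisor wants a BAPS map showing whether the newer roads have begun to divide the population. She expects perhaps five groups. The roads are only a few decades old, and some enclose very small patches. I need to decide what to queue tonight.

My instinct is to enter a maximum K of 20 and see whether the repeats agree. But those enclosed patches would hold few voles, barely diverged, among more than a thousand. The maximum also governs how finely BAPS splits them at the outset. If they begin buried in big clusters, every repeat could leave them there.

I need a score that I know is attainable. I'll cluster the 52 sites as groups and note the best log marginal likelihood. With the same voles, loci and model, that is also a legitimate individual-level solution, so anything lower means a failed search.

Then I'll queue replicated individual runs at 100, 300, 500 and 800. Those numbers are only starting guesses. I can stop once the score has caught up with the site score and levelled off. If our build accepts a starting partition, I'll feed it the site solution too.

Admixture can wait until I've picked the highest score and compared memberships. I must also check that any tiny cluster isn't just a litter.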